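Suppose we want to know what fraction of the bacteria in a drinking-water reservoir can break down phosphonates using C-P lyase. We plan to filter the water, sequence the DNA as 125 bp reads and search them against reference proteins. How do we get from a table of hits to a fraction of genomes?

Let N genomes be sampled, with a fraction p carrying the pathway. A gene of length L, averaging c copies per carrier, should yield H = kNpcL hits, where k reflects sequencing effort.

A universal single-copy gene gives H/L = kN. Estimate this quantity, B, by averaging H/L over recA, atpD, tufA, gyrB and hsp70. Then:

p = H ÷ (L × c × B).

This assumes that hits are genuine and that all genes are detected equally well, which one marker cannot test. Required subunits share the same p, however, so phnI, phnJ and phnM should return matching values, lineages and trends.

In short-read ocean data, that prediction often fails despite curated references. Surface phnJ estimates run about tenfold above phnI, and the two move oppositely with depth in globally pooled samples. Which is accurate remains unsettled.

Freshwater may behave differently, so begin by calculating p for all three genes and comparing values, best-hit taxonomy and trends in the same reservoir samples. Quote a pathway fraction where they agree. Elsewhere, list all three as unresolved.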